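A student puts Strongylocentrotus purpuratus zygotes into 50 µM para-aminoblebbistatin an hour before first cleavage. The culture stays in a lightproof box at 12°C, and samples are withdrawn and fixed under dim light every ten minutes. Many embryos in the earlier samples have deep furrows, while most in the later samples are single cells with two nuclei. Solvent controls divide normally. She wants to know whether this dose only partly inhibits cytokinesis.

**1. When can furrows in this drug be an artifact of observation?**

They can arise when living embryos are brightly lit. Despite the compound's reputation for photostability, about 5–7 minutes under intense white fiber-optic lamps can lift the arrest with the drug still in the dish. Constriction then begins promptly and may finish division, making the inhibitor look weaker than it is.

**2. Could that account for her furrows?**

No. Her embryos developed inside a lightproof box and were fixed in dim light, so they had no bright exposure while alive. Lighting them afterward cannot restart constriction. She can score the samples as they stand.

**3. What should she conclude and report?**

Partial inhibition is the right reading. At 50 µM, embryos of this species can furrow substantially even though most fail to divide. She should report the fractions furrowing, fully divided and binucleate at each time, alongside the solvent controls. If a later experiment requires arrest before substantial furrowing, she should use 100 µM.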